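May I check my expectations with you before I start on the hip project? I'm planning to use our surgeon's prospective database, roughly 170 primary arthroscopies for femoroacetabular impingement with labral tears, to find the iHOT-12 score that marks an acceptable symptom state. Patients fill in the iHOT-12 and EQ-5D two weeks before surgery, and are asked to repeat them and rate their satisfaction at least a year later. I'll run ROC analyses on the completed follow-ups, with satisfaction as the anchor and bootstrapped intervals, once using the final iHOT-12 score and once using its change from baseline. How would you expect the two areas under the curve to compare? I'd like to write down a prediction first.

I'd predict a larger area for the final iHOT-12 score, perhaps 0.85 to 0.90 against 0.75 to 0.85 for change, though those are rough guesses.

Satisfaction a year later tends to reflect how the hip feels now. Someone going from 20 to 55 has gained a lot but may still be limited, while someone going from 70 to 90 has gained less and is probably pleased. Change also carries measurement error from two questionnaires, and people who start high have little room to improve.

I do wonder about the patients who won't reply. They could differ in age, sex or baseline severity, but both curves come from the same respondents, and a different patient mix doesn't by itself alter how symptoms relate to satisfaction. To reverse the ranking, the missing patients would need to be numerous and judge their outcome quite differently, and nothing here suggests that.

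So write down that final score wins, and bootstrap the paired difference between the areas, since their separate intervals may well overlap.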